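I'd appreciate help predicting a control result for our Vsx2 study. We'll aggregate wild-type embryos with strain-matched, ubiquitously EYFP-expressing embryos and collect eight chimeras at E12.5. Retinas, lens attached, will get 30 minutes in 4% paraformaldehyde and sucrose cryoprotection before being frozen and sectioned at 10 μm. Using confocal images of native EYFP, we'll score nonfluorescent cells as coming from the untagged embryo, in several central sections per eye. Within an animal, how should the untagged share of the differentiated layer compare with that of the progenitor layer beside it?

Retinal neurons arise from nearby progenitors and move mostly radially, so the differentiated layer inherits the composition of the progenitors beside it. Both of your populations are wild type and strain matched, so neither should differentiate preferentially.

Holes also lack fluorescence, but they are uncommon in fixed, cryoprotected tissue and are recognisable by their torn edges and lack of background signal. They would have to be extensive and concentrated in one layer to shift this comparison.

Expect the untagged share to be about equal in the two layers, with some sampling scatter. It may differ widely among your eight chimeras, but plotting one layer against the other should give points near the line of equality.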